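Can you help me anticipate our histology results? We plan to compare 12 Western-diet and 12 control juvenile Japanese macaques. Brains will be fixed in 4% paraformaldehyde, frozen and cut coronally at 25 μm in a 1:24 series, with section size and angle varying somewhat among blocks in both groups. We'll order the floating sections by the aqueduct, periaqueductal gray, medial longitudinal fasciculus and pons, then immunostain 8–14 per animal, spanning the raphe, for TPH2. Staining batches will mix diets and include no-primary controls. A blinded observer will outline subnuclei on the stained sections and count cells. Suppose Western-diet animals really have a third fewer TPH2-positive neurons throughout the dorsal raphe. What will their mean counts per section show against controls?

The main thing to weigh is whether landmarks and variable cutting angles could leave you sampling different raphe levels in the two groups, since TPH2 cell numbers change considerably along the axis. Your sections are 600 μm apart and span the raphe, though, so misordering neighbours won't alter an animal's mean, and the subnuclei are outlined with the staining visible. Oblique cuts and an extra sparse end section will shift individual means, but this happens in both groups. To erase the deficit, sampling would have to inflate Western-diet counts by 50% relative to controls, and nothing here suggests such a bias.

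Drawing outlines around stained cells could also shrink the regions in depleted animals. That might mask a difference in cells per unit area, but you are counting cells per section, so a tighter outline around the same neurons changes little.

You should expect Western-diet animals to average about two-thirds of the control count per dorsal raphe section, for example roughly 200 cells against 300. Section angle and natural variation will add scatter, and individual animals may overlap, but the reduction should appear across the levels and subnuclei of the dorsal raphe.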